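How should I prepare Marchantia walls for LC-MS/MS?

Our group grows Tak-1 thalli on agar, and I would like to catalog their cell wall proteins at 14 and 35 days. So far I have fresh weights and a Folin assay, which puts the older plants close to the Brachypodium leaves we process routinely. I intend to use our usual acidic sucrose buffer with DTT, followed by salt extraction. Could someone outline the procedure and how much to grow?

Best answer: The essential change is to have tris(2-carboxyethyl)phosphine (TCEP) in the buffer before any tissue is broken. With DTT as the only reductant, mature thalli can yield almost black extracts. Oxidized phenolics can bind proteins and interfere with their recovery and identification, and gel filtration leaves the color in place.

Your Folin assay does not predict this. The likely culprits are wall-retained phenolics and plentiful polyphenol oxidases and peroxidases. Acidity probably contributes, because DTT's reactive fraction is 1/(1 + 10^(pKa − pH)). With a pKa of 9.2, that is about 1 in 40,000 at pH 4.6, where TCEP still works.

1. Grow about 4 g of young or 35–40 g of mature tissue per preparation. Older plants give roughly a quarter as much protein per gram, so pilot those and scale accordingly.
2. Make 5 mM sodium acetate with 0.4 M sucrose and polyvinylpolypyrrolidone, starting at 1%.
3. Immediately before use, add 10 mM TCEP, 20 mM DTT and protease inhibitors. Bring the pH back to 4.6, as TCEP hydrochloride overwhelms such dilute acetate.
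4. Blend washed thallus tips in plenty of buffer for 30 seconds at 4°C, and spin at 30,000 g for 15 minutes. Repeat in acetate with 0.6 M and then 1 M sucrose.
5. Rinse the walls thoroughly with acetate on 25 µm mesh, grind them in liquid nitrogen and freeze-dry them.
6. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Pool and desalt.

A light brown color is normal. Look for distinct, repeatable SDS-PAGE bands, and expect roughly 30–45% of identifications to be predicted wall proteins. Covalently bound proteins will be missed.

Support for TCEP is limited to paler extracts and workable proteomics, and the best dose is unknown. You can check its effect by splitting your pilot harvest and omitting it from one portion.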